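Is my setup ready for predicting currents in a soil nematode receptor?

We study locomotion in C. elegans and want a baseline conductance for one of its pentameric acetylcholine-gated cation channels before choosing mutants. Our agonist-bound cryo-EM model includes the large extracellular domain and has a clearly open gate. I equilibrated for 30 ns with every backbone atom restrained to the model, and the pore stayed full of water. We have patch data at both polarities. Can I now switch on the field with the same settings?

"Every backbone atom" includes the extracellular domain, so its side openings have never had a chance to move. Those gaps between subunits can be the main way in for ions, and a cryo-EM model may have them too narrow despite an open gate. You could get a believable outward current with an inward current several times too low.

Let the protein find a relaxed shape before you hold it still. Start with 5 ns at 5 kcal/mol/Å² on the backbone, fade that out across 20 ns, and add 25 ns unrestrained. Then comes the part that counts: roughly four independent runs of 1 µs, with the field off and the backbone free. Leave only agonist distance restraints of around 0.25 kcal/mol/Å². Settling may consume half of each run or more.

Watch per-domain RMSD, water in the pore, and the radii of the pore, top opening and side openings. Throw away everything before they flatten. From the remainder, take at least two frames with wet pores and ordinary-sized side openings. Different frames conduct differently, so decide before looking at currents. Skip any with a collapsed pore. If none survive, relaxing with only the pore restrained is sensible but untested.

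Now restrain each frame's backbone to itself at 5 kcal/mol/Å² so the field cannot warp it, and keep your present setup as the control. Use E = V/Lz, where Lz is your box height, at 0, ±100 and ±250 mV. Do at least three 150 ns repeats of each, going longer if few ions cross. Get current from net charge over time, fit the two directions independently, and compare both slopes and their ratio with your patches.

Should the curve bend unexpectedly, label ions by side or top route, and check whether some reach the vestibule only to retreat through the pore. Try the transmembrane domain by itself too. That inflates conductance, but if the bend vanishes, suspect the parts you removed. Charged residues along the route would make good mutants for checking it.

There is little evidence on how well this transfers between channels, so see whether it beats your control. You may still get some asymmetry and too much outward current.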